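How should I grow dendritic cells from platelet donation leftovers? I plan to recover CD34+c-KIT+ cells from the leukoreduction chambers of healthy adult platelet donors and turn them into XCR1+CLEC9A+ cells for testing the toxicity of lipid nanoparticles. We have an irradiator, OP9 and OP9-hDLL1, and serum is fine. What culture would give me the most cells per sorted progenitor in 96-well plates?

The standard route is a week of cytokine expansion followed by OP9/OP9-hDLL1, but non-mobilized progenitors like yours won't multiply in that first step. Put them straight onto feeders and, above all, swap plain OP9 for human bone marrow mesenchymal stromal cells (MSCs). Expect around tenfold more live cells from the swap, with a larger fraction carrying your markers.

A day ahead, fill round-bottom wells with 2,250 MSCs given 16 Gy and 750 OP9-hDLL1 given 30 Gy. Use IMDM containing 10% fetal calf serum and 50 μM β-mercaptoethanol. Add 1,000 progenitors per well with 100 ng/mL FLT3L, 5 ng/mL apiece of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Exchange half the complete medium weekly and collect at 14 to 21 days.

Not every lab gets the same outcome, so divide two or three chambers among the standard route, direct OP9/OP9-hDLL1 and direct MSC/OP9-hDLL1, using one cocktail for both direct arms. Count live and double-positive cells per progenitor after 14 feeder days. Go with MSCs if they are plainly ahead, and otherwise take the least laborious option that covers your assay.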